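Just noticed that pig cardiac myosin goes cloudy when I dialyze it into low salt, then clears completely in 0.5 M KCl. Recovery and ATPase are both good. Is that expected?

Yes, that's what healthy cardiac myosin does. At low salt its tails assemble into filaments that scatter light, and in 0.5 M KCl those dissolve again. Denatured aggregates would stay cloudy, so complete clearing with good recovery and ATPase means you can carry on.

Just remember that the myosin will pellet while it's cloudy, so do any clarifying spins in high salt, and mix low salt suspensions gently before sampling.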